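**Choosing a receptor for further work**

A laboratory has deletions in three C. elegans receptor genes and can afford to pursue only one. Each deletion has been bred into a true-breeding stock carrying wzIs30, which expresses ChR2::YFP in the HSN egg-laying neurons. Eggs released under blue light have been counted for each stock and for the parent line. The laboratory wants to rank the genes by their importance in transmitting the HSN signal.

Before ranking anything, repeat the counts in animals with one copy of wzIs30. Two copies disturb HSN development in some worms, whereas heterozygotes have normal HSNs and still respond well. The parent line corrects for this damage only if every mutant is equally susceptible. Otherwise, the top candidate may simply have the most fragile neurons.

For each deletion, mate mutant males homozygous for wzIs30 to mutant hermaphrodites lacking it. Make controls with the equivalent wild-type cross, and keep all parents homozygous for lite-1(ce314) and lin-15(n765ts). Pick YFP-positive late L4 hermaphrodites, which must be cross progeny. After 24 hours on all-trans retinal, count eggs during 60 seconds of blue light in about 20 animals per group, including no-retinal controls. Record latency and nonresponders, and cross afresh for each experiment.

Examine HSN cell bodies, processes and vulval synapses by YFP in every genotype, since the damage is known only qualitatively. Rank the mutants with normal anatomy by their loss of response. Where HSNs remain abnormal, the deficit cannot be assigned to signaling alone.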